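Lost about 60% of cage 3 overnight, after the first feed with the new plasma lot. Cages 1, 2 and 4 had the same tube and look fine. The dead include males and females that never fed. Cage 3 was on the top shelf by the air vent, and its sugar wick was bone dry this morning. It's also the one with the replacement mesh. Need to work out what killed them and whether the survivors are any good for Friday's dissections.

They most likely dried out, with the vent blowing over a cage that had nothing to drink. The plasma is effectively cleared, because males and unfed females died and three other cages took the same tube without harm. The runner-up is something toxic on the replacement mesh, such as insecticide, a fabric finish or detergent.

Move the survivors now into a clean cage with old mesh, beside the others and out of the draught. Give them fresh 10% sucrose and a separate water pad, at your usual temperature and 70 to 80% humidity. Deaths from drying should largely stop within a day, whereas twitching, poor flight or continuing losses suggest poisoning. Also check whether the replacement netting came from a treated bed net or was stored near insecticide.

To separate the causes, put about 20 spare mosquitoes in a cup covered with the suspect mesh and 20 in one with old mesh, both with sugar on a safe shelf. Look for knockdown at one hour and count deaths at 24 hours. Put a third cup, with old mesh and sugar, in cage 3's old spot alongside a temperature and humidity logger. Deaths only under the new mesh mean it should be discarded, while deaths only on the top shelf implicate the vent's heat or airflow. If all three are fine, the dry wick is your best explanation.

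For Friday, use cages 1, 2 and 4. The survivors are a stressed, selected group, and dehydration can alter digestion, egg development and gene expression even after they look recovered. They're fine for practice or, if the mesh passes, gross anatomy. If cage 3 was a treatment of its own, repeat it with a matched control, and keep any survivor data separate.

Before the next feed, leave that shelf empty or deflect the vent, and give each cage two sugar feeders. Check that both went back in wet after feeding, as that step is easily missed.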